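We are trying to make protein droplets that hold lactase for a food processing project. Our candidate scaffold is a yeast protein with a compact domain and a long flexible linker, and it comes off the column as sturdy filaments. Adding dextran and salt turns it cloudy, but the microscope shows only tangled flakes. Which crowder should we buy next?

Another crowder may just clump the filaments again, since assembly can bury the linkers that droplets need. Dissociate the scaffold first. Use light scattering and circular dichroism to find the least urea that releases subunits with their compact domain still folded, provided such a window exists. Premix with urea, then add dextran and salt containing enough urea to hold that concentration, and look for spheres. Cross-check with a mutant that cannot polymerize, omitting urea. Droplets there would point to disassembly as the cause, and would also spare your lactase the denaturant.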